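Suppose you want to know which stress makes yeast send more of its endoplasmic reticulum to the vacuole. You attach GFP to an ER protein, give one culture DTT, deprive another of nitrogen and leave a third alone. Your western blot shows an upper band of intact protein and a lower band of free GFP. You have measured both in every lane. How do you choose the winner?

Think about what it takes to make that lower band. The protein must reach the vacuole, and then proteases must cut it. DTT can inhibit the cutting. Cargo that has arrived therefore stays in the upper band, where you score it as never having left. The stronger inducer could finish second. Another cleavage reporter won't reveal this, and neither will a loading control.

So look at the cargo itself, at matched times. GFP glows whether cut or intact. Mark the vacuole lumen, subtract background, divide vacuolar GFP by whole-cell GFP, and take away the untreated value. Treat that as an estimate, because it is unvalidated and sensitive to pH.

In fission yeast, also block fusion by deleting *fsc1*, and use electron microscopy to count autophagosomes with membrane cargo per cell. In budding yeast, stay with delivery, because DTT sends ER whorls into the vacuole without autophagosomes.

Evidence for an actual reversal is thin, and DTT won't necessarily win. Check your own cells: more cargo with less cleavage should make you suspect impaired digestion.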